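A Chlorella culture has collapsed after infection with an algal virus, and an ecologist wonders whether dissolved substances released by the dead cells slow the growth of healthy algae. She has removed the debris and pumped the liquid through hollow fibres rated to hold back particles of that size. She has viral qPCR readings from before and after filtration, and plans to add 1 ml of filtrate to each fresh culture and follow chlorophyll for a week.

A quick interpretation could blame dissolved substances for damage caused by residual virus. To see why, let the feed contain C genomes per ml. Ratings are nominal and pores vary, so some fraction p may pass. An added volume V then delivers D = pCV genomes, while the log reduction is log10(1/p).

If each genome independently has a small probability q of starting an infection, the chance of infecting a culture is approximately 1 − exp(−qD). This is nearly one whenever qD exceeds about five. A twentyfold reduction, only 1.3 logs, therefore barely changes that chance if qD began in the hundreds.

Because qPCR cannot supply q, living hosts must decide the cutoff. Pass the lysate through successively tighter membranes, restore the fractions to the original volume with clean medium, and calculate D for each. Assay them for plaques on susceptible Chlorella beside feed and medium controls. Adopt the most open membrane giving no detectable infection, then verify it on undepleted lysate. Cutoffs borrowed from other viruses are only starting guesses, and a negative assay has a detection limit.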